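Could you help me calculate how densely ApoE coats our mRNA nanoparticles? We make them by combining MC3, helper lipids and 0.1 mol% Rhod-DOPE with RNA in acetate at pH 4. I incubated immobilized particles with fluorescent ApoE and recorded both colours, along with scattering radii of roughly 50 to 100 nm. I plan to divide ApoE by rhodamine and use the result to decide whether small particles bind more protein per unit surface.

Your rhodamine lipid was already present at pH 4, when MC3 was positively charged. Being negative, it was probably drawn into the core alongside the mRNA, so expect its signal to follow volume. That also makes mRNA/rhodamine almost independent of size.

This could create the very preference you are looking for. An equally dense protein coat on every particle would give ApoE/rhodamine proportional to r²/r³, making your smallest particles seem about twice as densely coated as your largest.

I would proceed as follows.

1. If your illumination is evanescent, correct scattering and fluorescence for the field's decay.
2. Regress log rhodamine on log scattering radius. A slope close to 3 confirms volume scaling, while 2 would support your original plan.
3. Calculate coating density as ApoE intensity divided by 4πr², and compare that across sizes.
4. Prepare a batch with fluorescent PEG-lipid, confirm a slope close to 2, and use that signal as the area denominator. This also guards against weak trends caused by radius errors.

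The dye's location is inferred from scaling, and the charge explanation is untested, so let your own slope settle the choice.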